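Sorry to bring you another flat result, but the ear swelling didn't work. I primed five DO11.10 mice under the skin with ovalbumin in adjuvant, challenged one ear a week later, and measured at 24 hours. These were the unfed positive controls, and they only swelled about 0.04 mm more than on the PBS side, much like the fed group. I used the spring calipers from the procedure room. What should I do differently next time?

I'd change the calipers first. Spring calipers can squeeze the oedema out of an ear, and you're only looking for about 0.1 to 0.2 mm. With flat positive controls, this run can't tell you whether feeding worked.

These are the causes I'd consider, in order:

1. The measurement compressed the swelling. Borrow a low-force thickness gauge reading to 0.01 mm or better. Measure the same spot before challenge and at 24 and 48 hours, under light anaesthesia and blind to group, since the peak may also come later than you looked.

2. The challenge was too weak or leaked. Inject 10 to 20 µg ovalbumin in 10 µl intradermally with a 30-gauge needle, and look for a bleb. Soluble protein clears quickly, so heat-aggregated ovalbumin is worth trying if that gives little.

3. Priming was poor. Use 100 µg ovalbumin in complete Freund's adjuvant at the tail base, if your approval covers it, and challenge 7 to 14 days later. Alum and incomplete Freund's are weaker for classical delayed hypersensitivity. Resuspend the mycobacteria first, and check that a drop of the emulsion holds together on water.

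4. Intact DO11.10 mice may respond poorly despite all their specific T cells. The fallback is to transfer about two million KJ1-26+ CD4 cells into BALB/c mice before feeding and priming, or use plain BALB/c if you don't need to track cells.

Before repeating the feeding, run a pilot with three or four each of primed DO11.10, primed BALB/c and unprimed controls. Read the ears with the new gauge first and the old calipers last. Swelling seen only with the gauge implicates the calipers, while swelling only in BALB/c points to the mice.

If everything stays flat, restimulate draining node cells with ovalbumin for 72 hours and measure interferon gamma. A strong response over unprimed controls puts the fault at the challenge. Weighing equal ear punches at the end also gives you a cheap independent readout.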